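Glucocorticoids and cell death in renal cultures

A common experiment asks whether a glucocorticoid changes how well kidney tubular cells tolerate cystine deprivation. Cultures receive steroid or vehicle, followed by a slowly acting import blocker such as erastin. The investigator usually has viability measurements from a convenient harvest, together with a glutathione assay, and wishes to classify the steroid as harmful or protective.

The classification can depend on the hour of harvest. Dexamethasone can increase death at about 16 hours yet leave more survivors than vehicle at 24. Glutathione depletion plausibly explains the early harm, whereas receptor-driven ferritin production and a smaller labile iron pool appear to dominate later. An early endpoint and a glutathione assay may therefore agree while missing the protection entirely.

Hold pretreatment constant and sample from the onset of death until few control cells survive. For every replicate and time, compute R as the viable fraction with steroid and inducer divided by that with vehicle and inducer. Plot R against time, since integrating the curves lets opposite effects cancel. Reversal requires both a treatment-by-time interaction and values convincingly below 1 and then above 1.

Measure labile iron and ferritin heavy chain with glutathione in each phase, including cultures given steroid alone. Increased ferritin is insufficient evidence because it can precede protection.

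This behavior is established in just one line, and its mechanism is unproven. Locate any crossing locally, then ask whether restoring iron removes the benefit.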